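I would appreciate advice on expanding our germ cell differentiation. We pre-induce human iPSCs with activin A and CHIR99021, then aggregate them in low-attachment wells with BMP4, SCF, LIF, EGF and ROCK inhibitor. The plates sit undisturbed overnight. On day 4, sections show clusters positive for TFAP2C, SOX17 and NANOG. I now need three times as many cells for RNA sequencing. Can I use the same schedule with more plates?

Germ cell yield depends on how the inducing signal is supplied. In adherent cultures relying on Geltrex without added BMP4, it comes from amnion-like neighbours, and the overlay must go on about 2 hours after seeding, with ROCK inhibitor. Waiting a day there gives cysts without germ cell-like cells. Your aggregates receive BMP4 directly, so that timing requirement does not apply. Keep your schedule, including the undisturbed night. Triple the number of wells, hold cells per aggregate and cytokine concentrations constant, and confirm each batch with your usual stain.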